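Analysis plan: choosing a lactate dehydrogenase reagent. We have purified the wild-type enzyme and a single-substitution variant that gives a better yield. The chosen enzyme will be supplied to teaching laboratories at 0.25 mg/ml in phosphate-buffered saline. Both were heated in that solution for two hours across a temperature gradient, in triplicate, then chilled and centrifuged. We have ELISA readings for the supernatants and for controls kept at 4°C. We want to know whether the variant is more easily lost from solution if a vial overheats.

The comparison will use the existing readings. Heating in dilute buffer can miss a defect when the question concerns a protein inside cells, where abundant macromolecules favour self-association. Such a question calls for heating both proteins with and without a crowder, such as 30% Ficoll. These enzymes, however, will sit in dilute saline, and they were tested in that very formulation, so no crowded condition is needed.

Each reading will be expressed as a percentage of the same enzyme's 4°C control. We will fit this percentage against temperature and estimate the midpoint of the transition, T50. The main outcome will be ΔT50 = T50(variant) − T50(wild type), with its 95% confidence interval.

An interval wholly below zero will indicate that the variant tolerates heat less well. A narrow interval around zero will support choosing it for its yield, while a wide one will call for more replicates. The conclusion will cover irreversible loss of soluble enzyme on heating in the supplied solution.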